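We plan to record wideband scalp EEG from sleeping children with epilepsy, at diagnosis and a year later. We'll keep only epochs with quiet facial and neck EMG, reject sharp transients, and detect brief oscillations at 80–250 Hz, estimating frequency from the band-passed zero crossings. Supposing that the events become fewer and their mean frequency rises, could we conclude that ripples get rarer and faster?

Muscle is the first suspect in fast scalp activity, but your EMG screening addresses that. My concern is that you would be timing cycles that a filter has shaped. A fleeting oscillation is spectrally wide, so one below the cutoff can leave a detectable residue, whose cycles look faster than the original's.

Gamma bursts enter intracranial ripple counts this way, and they may do so at the scalp. They would join the slow end of your distribution. If they waned over the year, your count would fall and your mean would rise without any change in ripples.

Appearing in the ripple band doesn't show that an event peaks there, so the conclusion needs another measurement. At each event's envelope maximum, take the spectrum of the unfiltered EEG and, with line noise handled, search from about 60 Hz to beyond 250 Hz. List peaks below 80 Hz as gamma at each visit. If ripples really become rarer and faster, both changes should persist among events peaking within 80–250 Hz.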